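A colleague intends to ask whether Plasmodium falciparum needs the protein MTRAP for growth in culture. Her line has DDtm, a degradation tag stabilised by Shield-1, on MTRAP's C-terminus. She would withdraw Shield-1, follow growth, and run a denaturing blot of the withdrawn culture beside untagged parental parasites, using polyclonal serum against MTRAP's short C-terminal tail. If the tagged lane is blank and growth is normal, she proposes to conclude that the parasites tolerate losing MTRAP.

The growth conclusion requires evidence that MTRAP was lost, and this blot cannot supply it. On denaturing blots of P. falciparum, the tail serum recognises native MTRAP but fails to show the DDtm fusion. Her tagged lane would lack the fusion band even if no degradation occurred, and normal growth could simply reflect an undiminished supply of protein.

The essential revision is to probe with an antibody against MTRAP's thrombospondin repeats or middle region. Both reveal the full-length fusion, although they miss a small native fragment seen by the tail serum. She should then proceed as follows.

1. Grow the tagged line in 2 μM Shield-1 and run its lysate beside parental lysate. Probe replicate blots with the tail serum and the replacement antibody, confirming that the serum detects parental MTRAP.
2. Locate the fusion with the replacement antibody. It should run near the native apparent mass plus the tag mass and be absent from the parent. If neither blot shows it, confirm that the replacement antibody works, then examine tag integration and expression.
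3. Follow up any native-sized band in the tagged line by checking for untagged protein or tag cleavage. Either could leave MTRAP outside the tag's control.
4. Compare stage-matched tagged cultures with and without Shield-1 over the period of the growth assay. Measure the fusion in the linear range and normalise to loading.
5. Calculate depletion as 1 − (signal without Shield-1 / signal with Shield-1). Dilute the stabilised lysate to find how much protein could remain unseen in a blank lane.

If the fusion stays level, the experiment has not tested the need for MTRAP, and she should use another knockdown approach. If it weakens while growth holds, she should report that growth tolerates the measured reduction.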